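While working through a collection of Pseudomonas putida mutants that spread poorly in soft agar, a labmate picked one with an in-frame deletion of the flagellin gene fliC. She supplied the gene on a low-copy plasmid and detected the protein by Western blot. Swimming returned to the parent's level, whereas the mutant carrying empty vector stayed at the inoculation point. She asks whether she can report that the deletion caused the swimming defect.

Yes, she can. Added copies become unreliable tests with dosage-sensitive systems such as P. aeruginosa ParA and ParB, where segregation and motility may stay defective despite normal-looking blots. Those cases call for restoring the native locus. Her deletion removes flagellin, a structural protein routinely supplied from plasmids, and she has measured recovery of swimming itself. Standard complementation therefore answers her question. She should report swim diameters from independent cultures of the parent, the empty-vector control and the complemented mutant, grown under the same conditions. No chromosomal repair is needed.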